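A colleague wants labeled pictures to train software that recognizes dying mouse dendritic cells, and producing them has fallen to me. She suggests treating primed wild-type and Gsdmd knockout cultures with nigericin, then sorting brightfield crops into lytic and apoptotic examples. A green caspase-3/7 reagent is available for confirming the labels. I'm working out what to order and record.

The software will learn shapes, so my trigger must preserve them. In knockout macrophages, nigericin can produce necrotic-looking swelling during apoptotic caspase activity, presumably osmotically. I'll therefore order ATP and use 5 mM, with an NLRP3-inhibited control for harmless blebs. Even the macrophage reports conflict, so dendritic cells need a pilot with each trigger.

Green alone can't confirm a label, as pyroptosis turns cells green too. I'll record movies with propidium iodide, labeling fragmentation with green well before red as apoptotic, and swelling with both colors together as lytic.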